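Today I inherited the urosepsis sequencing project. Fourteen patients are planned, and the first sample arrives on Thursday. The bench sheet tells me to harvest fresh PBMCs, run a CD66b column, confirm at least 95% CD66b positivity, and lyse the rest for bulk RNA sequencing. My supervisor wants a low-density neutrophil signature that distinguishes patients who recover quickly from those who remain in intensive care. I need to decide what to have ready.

Following the sheet unchanged, I could put monocyte genes into a neutrophil signature. Septic PBMCs can contain CD66b-dim CD14⁺CD15⁻ monocytic cells that stick to the column and score as pure. They generally yield more RNA than mature neutrophils, too. I have no dependable estimate of their abundance, so I need CD14 antibody by Thursday. I will examine CD14 versus CD66b in every input and eluate, leaving room for monocytes in my live singlet gates. Since the signature must be granulocytic, I will also book the sorter and lyse only CD66b-bright CD14⁻ cells.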